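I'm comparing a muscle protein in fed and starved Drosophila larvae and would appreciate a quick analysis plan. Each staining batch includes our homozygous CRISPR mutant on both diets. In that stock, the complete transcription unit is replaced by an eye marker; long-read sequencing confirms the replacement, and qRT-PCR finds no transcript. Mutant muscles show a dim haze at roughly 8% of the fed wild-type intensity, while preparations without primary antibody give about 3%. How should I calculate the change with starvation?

A hurried analysis that subtracted only the no-primary value would leave nonspecific primary binding in both groups and distort their ratio. Your mutant is the better blank.

I would hesitate if its lesion were a lost start codon or a frameshift just after it, since those alleles can keep their mRNA and make some protein, probably by starting farther along. Your stock has a confirmed replacement of the complete transcription unit and no mRNA, so the haze can be subtracted as usual.

Image the same identified muscles in every larva, with fixed settings and no saturated pixels. Average the measurements to obtain one value per animal. Within each batch, subtract the mean of the diet-matched mutants from each wild-type value. Then divide the corrected starved mean by the corrected fed mean. A ratio below 1 indicates less specific staining after starvation.

Repeat across independent batches and report the ratio with a confidence interval. You can describe the stock as a null without making another allele.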